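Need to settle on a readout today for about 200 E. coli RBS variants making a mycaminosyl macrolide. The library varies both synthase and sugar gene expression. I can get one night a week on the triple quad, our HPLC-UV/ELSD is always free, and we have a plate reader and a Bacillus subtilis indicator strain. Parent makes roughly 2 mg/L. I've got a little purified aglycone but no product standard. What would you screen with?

I'd screen directly on the triple quad. At three minutes per injection, 200 variants plus controls take about twelve hours, and you get both product and aglycone. That matters for this library, because accumulating aglycone points to limiting sugar supply or transfer. Little of either can mean a weak synthase or a sugar pathway that is depressing total output, so rank on product signal rather than percent conversion. Ranking needs only relative peak areas, so the missing standard is no obstacle.

Grow the variants in deep-well plates with four to six parent wells and a nonproducing control on each, and record final OD. Mix 100 µL of whole broth with 300 µL of acetonitrile containing an internal standard such as roxithromycin, spin hard, and dilute about tenfold in water. That puts the parent near 50 ng/mL, so aim for a similar internal standard concentration. Inject 2 to 5 µL onto a short C18 column with a fast water/acetonitrile gradient containing 0.1% formic acid, diverting the salts to waste.

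Set up the product transition on parent extract in positive mode. The protonated molecule should give the mycaminose fragment at m/z 174. Tune the aglycone separately with your purified material, checking for adducts and water loss. Randomize the samples, inject a pooled extract every 15 to 20 runs to track drift, and check linearity with a dilution series. Use the second night for the best 20, regrown in triplicate, then confirm the winners in flasks and sequence their RBSs.

The Bacillus assay becomes the better first pass if the library grows into the thousands, provided parent extract inhibits clearly and control extract doesn't. Selection antibiotics carried over from the medium can easily fool it. ELSD will struggle at 2 mg/L without concentration, and UV is only attractive if your macrolide has a strong chromophore, such as a dienone absorbing near 280 nm. If so, the free HPLC is a good backup using tenfold concentrated extracts.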